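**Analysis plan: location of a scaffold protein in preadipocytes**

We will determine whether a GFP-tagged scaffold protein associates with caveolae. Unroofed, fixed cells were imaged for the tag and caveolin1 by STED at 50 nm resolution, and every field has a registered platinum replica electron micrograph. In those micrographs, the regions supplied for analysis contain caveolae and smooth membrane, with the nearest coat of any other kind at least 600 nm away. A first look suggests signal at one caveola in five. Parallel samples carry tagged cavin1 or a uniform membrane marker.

**Rationale.** Low overlap can mislead where caveolae border clathrin-coated structures. Signal from a clathrin rim then spills onto its neighbor, passes randomization and membrane controls, and resembles a true partner of a caveolar subset. Such fields need a clathrin channel and separate scoring of nearby and distant caveolae. However, the effect reaches only about 100–150 nm from a clathrin edge. Our micrographs put every other coat at least 600 nm away, so we will use the standard two-color analysis.

**Procedure.**

1. We will outline intact membrane in each region and measure background in areas without spots. The threshold rule will be fixed before scoring.
2. We will detect caveolin1 spots and retain those that match caveolae in the replica, since caveolin1 also marks some non-caveolar patches.
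3. Each caveola will count as occupied if scaffold signal exceeds background within 75 nm of its center. Occupancy will equal occupied caveolae divided by all scored caveolae, calculated per cell.
4. We will estimate chance occupancy by repeatedly randomizing scaffold positions inside the same outlines.
5. We will process the parallel samples identically. Cavin1 should mark most caveolae, and the membrane marker will show how much enrichment membrane alone produces.
6. We will align and average about 100 caveolae and compare the scaffold's radial profile with that of caveolin1. We will also inspect occupied caveolae singly, because empty ones dilute the average.

**Decision.** We will call the scaffold caveolar if its signal follows caveolae and consistently exceeds the chance and membrane controls. An occupancy near 20% will then be read as association with a subset. Antibody staining of the endogenous protein will serve as confirmation.

**Scope.** Conclusions will apply to these regions of fixed bottom membrane. We will not assign neck or bulb positions from STED alone, and a negative result will not exclude brief, sparse, or easily washed-away binding.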